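The logrank test is meant to tell whether two groups differ in survival. For nematodes on different bacterial diets at 25°C, it can miss a real difference. Diet chiefly alters early mortality, and later deaths dilute or offset that evidence.

Timing honey bees in two lights is meant to establish equal attraction. Yet with ultraviolet and green matched for total time, most bees enter green first, probably balanced by longer stays in ultraviolet. Both methods report a net figure whose contributions disagree.

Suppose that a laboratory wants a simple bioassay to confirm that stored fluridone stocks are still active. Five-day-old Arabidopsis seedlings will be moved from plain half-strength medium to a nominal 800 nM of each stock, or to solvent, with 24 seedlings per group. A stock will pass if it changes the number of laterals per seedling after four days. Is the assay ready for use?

Its readout adds branches on old root to branches on new root, and adding opposed changes erases them. Match the parts:

| Case | Net figure | One contribution | Its counterweight |
|---|---|---|---|
| Worms | Logrank result | Early deaths | Late deaths |
| Bees | Total time | First entries | Length of stay, probably |
| Roots | Laterals per seedling | Old root | New root |

The prediction is that treated and control totals may look alike, so that a good stock gets thrown away.

The directions have to be learned from the plant itself. Transfer to fluridone raises the true lateral count on root already formed, apparently by way of a passing rise in auxin, and cuts it sharply on root formed afterwards. Restricting the count to new growth would discard the first of these signs of activity.

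Before using the assay, add a mark at each tip on transfer, and take daily images. At three to four days, tabulate emerged laterals and lengths for each zone. Pass a stock when, relative to solvent, it gives more laterals above the mark and fewer below, having confirmed that timing with fresh fluridone.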